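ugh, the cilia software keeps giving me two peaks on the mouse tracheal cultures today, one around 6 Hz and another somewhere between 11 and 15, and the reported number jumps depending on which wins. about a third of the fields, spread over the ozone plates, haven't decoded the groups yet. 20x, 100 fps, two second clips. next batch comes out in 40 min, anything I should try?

My bet is a harmonic: the asymmetric stroke produces a second peak at twice the true frequency. That explains 11 to 13 Hz, but 15 against 6 suggests separate patches beating at different rates. Before the next batch:

1. Open three bad clips and analyse small regions of a cell or two. If both peaks come from the same spot at about 1:2, take the lower, confirming with a slow-motion count. Six hertz is 12 beats per clip.

2. If the peaks come from different cells, both may be real, possibly an ozone effect. Report the median and spread across regions instead of the winning peak.

3. Film a blank insert. A peak there means vibration or flicker, so check fans, pumps and the lamp.

4. Record eight to ten seconds, keeping 20x and 100 fps. That sharpens resolution from 0.5 Hz to about 0.1, though it won't remove harmonics. You can trim to two seconds for comparison with earlier plates.

5. Check that the stage is holding its usual temperature, and give each plate the same settling time. Don't introduce a wash halfway through.

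If it's still unclear when the plates come out, just save the longer raw videos. You can settle on one peak rule afterwards, before decoding the groups.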